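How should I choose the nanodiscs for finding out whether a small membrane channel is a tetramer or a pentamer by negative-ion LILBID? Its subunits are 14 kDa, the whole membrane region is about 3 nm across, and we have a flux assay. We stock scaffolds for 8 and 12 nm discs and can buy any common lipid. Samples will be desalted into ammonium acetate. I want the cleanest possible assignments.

Sodium adducts are what most people would warn about, but your desalting covers that.

You are really choosing which passenger molecules will come off most easily, and it is tempting to decide by avoiding groups that bond strongly when dry. That shortcut is unreliable whenever the carrier holds its passengers mainly by some other part.

Here the scaffold contacts mostly tails, which probably explains why avoiding charged headgroups doesn't help. You might pick phosphatidylcholine (PC) as the clean option and get scaffold peaks spread over roughly twenty lipid masses. That is comparable to one of your subunits, and could obscure the assignments you need.

Anionic and hydrogen-bonding headgroups don't raise the number left on the scaffold. Dioleoyl PC, phosphatidylglycerol (PG) and phosphatidylserine are practically tied, and PC stays high with all chains tested. Dimyristoyl PG leaves about half as many, and going from 12 to 8 nm removes another four or five.

Start with dimyristoyl PG and the 8 nm scaffold, checking assembly by size exclusion. Measure empty discs first, in 50 mM ammonium acetate near pH 7, raising the laser energy until monomers with resolved adducts appear and then holding it fixed. The channel may bind lipids differently, so see whether its own peaks are narrow enough. Finally, run your flux assay in that lipid, because headgroups can change function and oligomeric state.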